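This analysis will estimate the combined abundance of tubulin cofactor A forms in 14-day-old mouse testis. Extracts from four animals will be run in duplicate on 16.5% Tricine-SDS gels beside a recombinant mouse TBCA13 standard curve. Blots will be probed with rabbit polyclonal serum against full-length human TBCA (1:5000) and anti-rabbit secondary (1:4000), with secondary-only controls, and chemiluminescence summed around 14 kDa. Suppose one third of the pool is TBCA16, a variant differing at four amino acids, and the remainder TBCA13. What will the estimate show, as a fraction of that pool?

A polyclonal serum raised against full-length TBCA recognises several epitopes along a protein of roughly 108 residues. Could TBCA16 escape detection? Its four substitutions would have to destroy nearly all the binding sites, which is unlikely when about 96% of its sequence matches TBCA13. The mouse standard already accounts for the serum being raised against human protein, and both forms will run within the summed region. Even an unexpectedly large halving of TBCA16 reactivity would leave about five sixths of the total signal. The estimate should therefore be close to 1.0 of the pool, within ordinary blotting error, and will be read as TBCA13 and TBCA16 combined.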